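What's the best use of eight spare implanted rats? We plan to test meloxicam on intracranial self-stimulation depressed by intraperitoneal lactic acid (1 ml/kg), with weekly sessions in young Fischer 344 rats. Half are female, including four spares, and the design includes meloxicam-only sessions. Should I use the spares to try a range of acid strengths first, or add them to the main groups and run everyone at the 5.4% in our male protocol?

**Best answer:** People will ask whether meloxicam itself changes lever pressing, but your drug-only sessions will show that.

The weaker link is carrying a stimulus tuned in one population over to another. Sensitivity needn't carry over with it, even where normal behaviour is identical, and extra subjects only measure an unfair comparison more precisely. If the acid floors your females, meloxicam will look worse in them, and their later weeks may be uninterpretable.

That can happen in Fischer rats, for unknown reasons. Females can reach at 1.8% the loss of maximal rate that takes 5.4% in males. Sparse evidence also indicates that one 5.4% dose can virtually silence them and leave responding low two weeks afterwards. Not every lab finds the same, which is why your own check is worth the animals.

So spend the spares on the range. Work upward within each sex, expecting to stop near 1.8% in females and 5.4% in males, and leave the top strength out for females. Pick concentrations that cut maximal rate partway and about equally, and require a return to each rat's starting baseline before its next injection.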